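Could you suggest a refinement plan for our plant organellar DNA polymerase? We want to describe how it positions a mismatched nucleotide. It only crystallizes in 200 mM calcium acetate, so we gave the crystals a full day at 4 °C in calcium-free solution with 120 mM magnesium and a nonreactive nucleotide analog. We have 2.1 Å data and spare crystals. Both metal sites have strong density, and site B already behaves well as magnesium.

Treat catalytic site A as possibly mostly calcium, which can outlast a day's soak even when site B has switched completely.

First, model A as 70% calcium and 30% magnesium. Refine it separately from B, limiting total occupancy to one and matching B-factors to the coordinating atoms. Try several starting ratios.

Next, collect longer-wavelength data from an identically soaked spare. An anomalous peak at A supports calcium, while absence counts only if sulfur or phosphorus appears. This matters because retention is poorly established across enzymes.

If calcium remains, describe your mismatch geometry as that of a mixed-metal site.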